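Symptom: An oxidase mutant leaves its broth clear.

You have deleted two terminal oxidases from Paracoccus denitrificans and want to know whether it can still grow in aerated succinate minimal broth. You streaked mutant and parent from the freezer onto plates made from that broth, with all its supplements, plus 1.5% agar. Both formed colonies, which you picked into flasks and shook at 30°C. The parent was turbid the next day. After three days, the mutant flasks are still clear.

The likely cause is a real growth defect in this broth under these conditions.

A clear flask can mislead when a respiratory mutant has come from rich agar into defined broth, because its nutrition and its physical surroundings have changed together. Bordetella bronchiseptica with only the Cta1 oxidase fails after such a transfer, yet grows if it first forms colonies on a solid version of the broth. Your colonies, however, already grew on the broth's own recipe, supplements included. Another passage on those plates would repeat what the cells have just done, so confirm the defect in the ordinary way.

1. Pick at least three fresh colonies of each strain, and suspend each separately in a little broth.
2. Inoculate cultures at the same starting OD600. Keep the broth batch, vessel, fill volume, temperature and shaking speed identical, and include an uninoculated blank.
3. Plate dilutions immediately on your succinate agar to confirm that the mutant inoculum was alive. Calculate CFU/mL as colonies multiplied by the dilution factor, divided by the milliliters plated.
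4. Follow OD600 and viable counts for several days, giving mutant plates extra time if their colonies are small. Slowly rising counts mean slow growth, steady counts mean no net growth, and falling counts suggest death. All three can look like a clear flask.
5. Verify the deletions, then restore each deleted oxidase separately and repeat the curve. Recovery ties the defect to the missing genes.

If a live inoculum again fails while the parent grows, report that the mutant has a growth defect in shaken succinate minimal broth at 30°C. State how the inoculum was prepared, and mention that the strain does form colonies on the corresponding agar, since your conclusion applies to the liquid conditions you tested.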